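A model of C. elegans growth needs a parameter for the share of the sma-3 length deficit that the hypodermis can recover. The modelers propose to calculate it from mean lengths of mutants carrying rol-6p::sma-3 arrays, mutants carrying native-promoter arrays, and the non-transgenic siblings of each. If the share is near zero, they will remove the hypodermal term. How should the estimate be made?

Each length arises from two things: what the array supplies and how the tissue responds. Define G as mean carrier length minus mean sibling length. Then G(driver)/G(native) can approach zero through either inadequate supply or an unresponsive tissue.

That ambiguity matters here, since rol-6p::sma-3 can give no gain alone while increasing the gain from pharyngeal constructs. It follows that the tissue needs other tests.

First, calculate G(elt-3)/G(native) using elt-3p::gfp::sma-3. Second, if rol-6 fails alone, calculate [G(rol-6 + myo-2 + marg-1) − G(myo-2 + marg-1)]/G(native). Use several healthy lines at 20°C, measured at 96 and 120 hours after egg laying, and favor the later value because mutants develop slowly.

Both ratios describe constructs, so neither fixes the tissue's true share. Nor does the second prove cooperation between tissues, as sharing an array might simply raise expression.

Driver performance varies between laboratories. Measure G locally for rol-6, elt-3 and the native promoter with cassette, dose and marker fixed, and use rol-6 if it rescues. Retain the hypodermal term whenever a hypodermal construct reproducibly adds length, alone or combined.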